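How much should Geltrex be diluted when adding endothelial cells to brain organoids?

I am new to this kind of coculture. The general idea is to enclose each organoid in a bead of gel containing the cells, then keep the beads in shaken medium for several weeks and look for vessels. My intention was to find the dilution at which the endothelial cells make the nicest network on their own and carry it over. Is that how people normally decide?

Begin with four parts Geltrex to one part cell suspension, which is 80% gel. For one organoid, that means 20 µL of gel and 5 µL of cells at 10 million per mL, mixed on ice.

Cells alone will probably steer you toward about 40% and make 80% look useless. But the bead only houses them temporarily. Its degradation brings them into contact with the enlarging organoid, and they form vessels on and into that tissue. Meanwhile, it must endure collection and shaking. At 60% you can get richer branching, but the beads fall apart easily. At the other extreme, 95% tends to give sparse, disconnected vessels.

These boundaries rest on a single laboratory's experience and may move with your lot. Test a concentration on either side of 80% using actual organoids and your full handling routine, always with 2,000 cells per µL. Follow bead survival and size, measure CD31 coverage, junctions and free ends, and look for ingrowth in sections. Thin the gel only when organoid networks fall short and the weaker beads stay whole.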